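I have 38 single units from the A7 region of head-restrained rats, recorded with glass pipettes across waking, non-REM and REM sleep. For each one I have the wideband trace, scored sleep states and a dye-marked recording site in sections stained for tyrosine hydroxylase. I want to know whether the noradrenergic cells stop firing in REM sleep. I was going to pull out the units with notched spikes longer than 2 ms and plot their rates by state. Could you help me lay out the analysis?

Select the cells by how late the trough comes relative to the first phase of the spike. Ordinary spikes vary widely in duration, with all their phases stretching together, so a slow one can pass your 2 ms cutoff. Noradrenergic-type spikes have an ordinary first phase followed by a disproportionately delayed trough, which a ratio exposes. They often have no notch, so requiring one could discard most of your candidates.

1. Filter every trace identically at 0.3–3 kHz, the band to which the reference values apply. Average each unit's spikes and turn the main peak upward.
2. Define onset by one rule. Measure D2 from onset to the baseline crossing after the peak, and D3 from onset to the following trough.
3. Calculate D3/D2. Ordinary spikes should come out near 1.5. If they do not, check your landmarks and filter.
4. Plot D3 against D2. Expect ordinary spikes along a tight line and candidates scattered above it.
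5. With the sleep data hidden, make a histogram of the ratios. Treat values above about 1.7 as candidates, shifting the cutoff to your own gap. If no gap appears, do not force two classes.
6. Call a candidate putative noradrenergic, notched or not, only if its dye mark lies among tyrosine hydroxylase-positive neurons. Put all remaining units in the other group, because waveform alone overcounts.
7. Recalculate the ratios across states and firing rates, since faster firing can raise them slightly.
8. Compare rates by state, then repeat with borderline cells reassigned.

Regular waking discharge near 1 Hz, with an interval coefficient of variation of 0.5 or less, adds support. REM silence must play no part in selection, because it is your outcome.

The 1.7 cutoff has not been independently validated, so your histogram is an essential check. If you need certain identity, use juxtacellular labeling.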